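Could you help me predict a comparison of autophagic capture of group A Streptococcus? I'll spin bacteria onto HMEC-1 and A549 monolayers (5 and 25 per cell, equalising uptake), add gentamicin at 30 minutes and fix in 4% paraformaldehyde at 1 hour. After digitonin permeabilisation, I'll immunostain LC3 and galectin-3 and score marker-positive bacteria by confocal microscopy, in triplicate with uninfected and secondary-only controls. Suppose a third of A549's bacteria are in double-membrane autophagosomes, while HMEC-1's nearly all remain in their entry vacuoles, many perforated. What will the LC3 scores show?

The perforated vacuoles in HMEC-1 matter most here. Damage collapses their proton gradient, which can trigger LC3 conjugation directly onto the single vacuolar membrane, and LC3-associated phagocytosis can label it too. Confocal resolution, roughly 200 nm, cannot distinguish either from a double membrane.

With many vacuoles perforated, this could be a large signal. Expect roughly a third or more of A549's bacteria to be LC3-positive, but also a substantial fraction of HMEC-1's, possibly as many or more. The scores will therefore probably understate or hide the real difference in capture. Galectin-3 won't resolve this, because it marks damage in both cases. Use correlative light and electron microscopy to count the membranes around LC3-positive bacteria.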